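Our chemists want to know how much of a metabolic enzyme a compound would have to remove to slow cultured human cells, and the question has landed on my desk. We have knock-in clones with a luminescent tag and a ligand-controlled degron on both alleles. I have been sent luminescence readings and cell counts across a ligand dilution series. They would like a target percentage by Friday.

A tag reports only on cells that carry it, and putting it there can change how much protein they hold. My 100% luminescence therefore marks the knock-in's resting level, while the chemists mean 100% of what unedited cells contain. If the knock-in rested at twice that level, an apparent 80% loss would really be 60%. If it rested at half, the same reading would mean 90%. I have no grounds for assuming either direction.

So I'll request targeted mass spectrometry on peptides shared by the native and fused enzyme. The samples will be parental cells and independent clones, with and without ligand, from three separate cultures each. After normalising, I'll calculate the baseline as untreated clone over untreated parent. Multiplying by the fraction left at each dose gives the residual relative to unedited cells, which I'll report with its uncertainty.

The fractional drop should agree between luminescence and peptides. I also need parental cell counts, to see whether the edit or the ligand alone affects proliferation. If Friday comes first, I'll label my percentages as relative to untreated knock-in cells and hold back the target.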